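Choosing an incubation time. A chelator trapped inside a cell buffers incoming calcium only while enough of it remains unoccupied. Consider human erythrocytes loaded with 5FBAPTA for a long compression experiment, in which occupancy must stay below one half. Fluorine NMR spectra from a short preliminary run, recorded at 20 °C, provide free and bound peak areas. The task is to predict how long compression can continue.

Extrapolating those areas will probably allow too much time. Cold spectra miss something like a third of the calcium-filled chelator, apparently because it is attached to protein. Instead, wash starting and compressed cells free of external calcium, lyse them, and obtain relaxed spectra at 37 °C. Add the wide 7.3 ppm signal to the 5.8 ppm signal and divide by all three areas to get occupancy, f. Assuming steady uptake, the time available is (0.5 − initial f) divided by f's rate of increase. The missing proportion is uncertain, so determine it for your cells.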